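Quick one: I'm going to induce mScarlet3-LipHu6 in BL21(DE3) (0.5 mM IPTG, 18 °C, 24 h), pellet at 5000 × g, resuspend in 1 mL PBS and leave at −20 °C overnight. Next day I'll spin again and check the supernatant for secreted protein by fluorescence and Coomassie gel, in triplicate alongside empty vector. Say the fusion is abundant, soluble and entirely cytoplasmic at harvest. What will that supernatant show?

If the fusion is entirely cytoplasmic, my first thought is that it should stay in the pellet, provided the cells remain intact. Spinning at 5000 × g and soaking in cold PBS would release very little. But at −20 °C the suspension will freeze slowly, without cryoprotectant. Ice concentrates the salts, the phosphate buffer acidifies, and freezing and thawing damage the membranes, letting soluble protein escape.

Would one cycle release enough to see? Suppose the pellet holds roughly 1 mg of fusion. Just 2% leakage gives 20 µg/mL, or 0.3 µg in a 15 µL load, which is visible with Coomassie and easy to detect by fluorescence. I'd roughly expect several percent or more. The empty vector won't expose the artefact, because those cells have no fusion to leak.

So I expect a red-fluorescent, possibly visibly pink supernatant with a band at the fusion's size over some host proteins, despite there being no secretion. Empty vector should show host bands and only background fluorescence. To test secretion, I'd assay the medium from the first spin and a fresh, unfrozen PBS wash, checking both for a cytoplasmic marker such as GroEL.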